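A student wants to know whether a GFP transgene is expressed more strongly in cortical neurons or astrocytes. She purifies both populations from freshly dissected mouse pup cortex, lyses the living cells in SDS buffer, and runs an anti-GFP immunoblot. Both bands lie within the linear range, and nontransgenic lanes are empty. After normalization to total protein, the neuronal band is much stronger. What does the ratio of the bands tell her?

Write the normalized signal as S = kaC, where C is GFP abundance, a is the accessible fraction of epitopes, and k is detection gain. The astrocyte-to-neuron signal ratio thus equals the abundance ratio multiplied by the accessibility ratio.

In aldehyde-fixed sections, masking probably lowers a enough to hide dim astrocytes, so heated and unheated neighbors must be compared before calling them negative. Her protein, however, was never fixed and was denatured identically in both samples. Both a and k cancel, and she can read the band ratio directly as relative GFP abundance.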